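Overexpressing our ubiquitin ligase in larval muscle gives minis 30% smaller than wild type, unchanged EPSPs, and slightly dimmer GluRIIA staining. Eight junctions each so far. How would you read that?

I wouldn't credit the ligase yet, because a muscle Gal4 driver alone can shrink minis this much, especially near 30°C, while increased release holds the EPSP steady. Minis at 70% of normal imply about 40% higher quantal content, whatever the cause. The driver effect may vary between stocks, so rear heterozygous driver-only, UAS-only and wild-type larvae alongside yours, at 25°C if expression allows. Build to 12 to 15 junctions from at least six larvae each. Judge the ligase against driver-only, and UAS-only against wild type.

If a difference remains, there are three explanations worth separating, likeliest first:

- There are fewer GluRIIA receptors at the synapse. Stain GluRIIA, GluRIIB and GluRIIC, processing genotypes in one tube and quantifying blind at identical settings. Selective IIA loss suggests a subunit shift, while a fall in all three suggests general receptor loss.
- The muscle is leakier or larger. Lower input resistance also shrinks minis, so compare it and resting potential in your existing recordings. If they differ, measure miniature currents under voltage clamp.
- The EPSP is hiding a deficit. Large responses sum nonlinearly, so apply Martin's correction or repeat at around 0.3 mM calcium.

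Check input resistance while the crosses grow, since you may already have it. Then confirm increased release by voltage clamp or failure analysis, and count Brp puncta to see whether there are simply more release sites. Small minis slip below detection, so treat any frequency drop cautiously.

None of this yet makes GluRIIA a direct substrate. If the effect holds against driver-only, a catalytically dead ligase would be your most useful next control.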